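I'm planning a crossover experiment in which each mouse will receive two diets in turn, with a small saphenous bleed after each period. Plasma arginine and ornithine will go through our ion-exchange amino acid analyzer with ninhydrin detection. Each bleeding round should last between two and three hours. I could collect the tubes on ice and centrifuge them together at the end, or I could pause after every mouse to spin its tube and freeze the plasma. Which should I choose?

The usual choice would be one spin at the end, but it trusts ice to preserve something that it may not. Some mouse blood held cold for about two hours gives plasma arginine under 20 µM and ornithine over 150 µM. The hold is the likely culprit, with arginase probably doing the converting.

Does my design protect me? Using each mouse as its own control deals with differences between animals, but one affected tube would look like a large response to diet. Keeping the same bleeding order won't ensure that the errors cancel, because only some samples go wrong. The analyzer can't help either, since it measures whatever is in the plasma by then.

I could justify batching only by first splitting draws from several mice on each diet, spinning half at once and half after the longest wait, freezing each plasma promptly and running them together. Every pair would have to agree closely relative to the diet effect I'm after.

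Nothing forces a delay on me, so I'll take the second option. Each bleed goes into EDTA and straight to the centrifuge, and its plasma is quick-frozen and stored at −80°C.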